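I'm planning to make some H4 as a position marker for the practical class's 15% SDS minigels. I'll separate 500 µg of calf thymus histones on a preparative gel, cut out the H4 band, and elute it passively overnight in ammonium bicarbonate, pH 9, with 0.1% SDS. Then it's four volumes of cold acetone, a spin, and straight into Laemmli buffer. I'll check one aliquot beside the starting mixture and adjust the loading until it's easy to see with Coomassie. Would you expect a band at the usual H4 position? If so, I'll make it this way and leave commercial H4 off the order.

Histone H4 is about 11 kDa and runs ahead of the other core histones on a 15% gel, so it should be reasonably easy to cut out cleanly. The starting 500 µg should contain somewhere around 80 to 100 µg of it, and a Coomassie band needs only about a microgram. Even modest recovery would supply many lanes.

What could the preparative gel do besides separate it? Residual acrylamide can add to proteins, mainly at cysteine, but H4 has none. Leftover persulfate might oxidize its methionine, adding a mass far too small to see on a minigel. If the band is fixed and stained before cutting, it may elute less readily, but that affects the amount recovered.

Does a night at pH 9 matter? It encourages some deamidation, and altered charge could be visible on an acid-urea gel. In SDS, such small changes are unlikely to move the band appreciably. These conditions are much too mild for substantial backbone hydrolysis, and there is no urea to cause carbamylation. Proteolysis is also unlikely in a denatured, gel-purified fraction.

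The SDS keeps H4 unfolded as well as helping it out of the slice. That would matter for nucleosome assembly, but this protein is going back into SDS anyway. Histones migrate anomalously because they are so basic, and the recovered H4 will share that behavior with the H4 in the students' samples.

What about the acetone? It removes most of the detergent and may leave a pellet that dissolves incompletely, which again costs yield. Any minor acetone adducts would be below the gel's resolution, and traces of bicarbonate should be handled by the sample buffer.

The realistic risks are therefore a faint band or a little neighboring histone from a generous cut. Your planned lane beside the starting mixture shows both, and adjusting the loading deals with ordinary losses.

Yes, I would expect a band at the usual H4 position. Make it as described and leave commercial H4 off the order.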